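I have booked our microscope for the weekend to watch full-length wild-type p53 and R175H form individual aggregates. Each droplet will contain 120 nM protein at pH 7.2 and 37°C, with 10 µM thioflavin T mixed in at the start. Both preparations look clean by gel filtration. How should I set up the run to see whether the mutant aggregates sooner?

Cut the thioflavin T to 1 µM for both proteins. At 10 µM, it can suppress the assembly of dilute p53, so you would underestimate aggregation, whereas 1 µM reveals single aggregates without appreciable disturbance. You do not need a large molar excess.

Confirm this beforehand by growing droplets with 0, 0.5, 1, 5 and 10 µM dye. Match their dye concentrations just before the final image, so that staining cannot mask inhibition. Use the lowest dose that is visible live and reproduces the dye-free droplet's counts, areas and intensities.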